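Dear colleague,

Read hastily, a faint band in a BioID experiment says that a protein was far away. The method uses an enzyme to attach biotin to its neighbours, but some proteins take the label badly, perhaps for lack of exposed lysines, and remain faint even when fused to the enzyme.

Immunologists can be similarly misled when they seek tumour-killing T cells by watching for multiplication. Some cells kill without measurably dividing, possibly because division needs encouragement that the tumour doesn't provide. In both cases, the event happens, but the evidence for it depends on something more.

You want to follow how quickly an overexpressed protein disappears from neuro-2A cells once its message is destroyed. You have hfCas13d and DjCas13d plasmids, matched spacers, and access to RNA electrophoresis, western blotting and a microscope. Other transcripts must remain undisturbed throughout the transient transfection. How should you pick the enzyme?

You may be drawn to the 28S rRNA fragments familiar from CasRx. But rRNA, like the faint protein, may be an unwilling substrate, and an enzyme, like the undividing T cell, can be destructive without displaying it. In neuro-2A cells both enzymes can leave rRNA whole, although DjCas13d alters hundreds of genes. You might measure decay in badly perturbed cells.

Don't use fragments to prefer or exclude either, since in 293FT cells they can even count against the cleaner one. Cas13 self-depletion on a blot is unreliable too. Go to the microscope, with untargeted mCherry in matching backbones. Photograph four wells per enzyme and guide at 48 hours, holding exposure constant. Subtract background, divide targeting by non-targeting signal, and, provided knockdown is comparable, keep the enzyme that comes closest to full retention.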